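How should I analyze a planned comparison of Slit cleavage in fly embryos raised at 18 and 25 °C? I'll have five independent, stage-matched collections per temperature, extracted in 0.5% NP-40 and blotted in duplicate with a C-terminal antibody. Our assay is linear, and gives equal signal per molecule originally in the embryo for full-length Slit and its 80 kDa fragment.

Best answer: Comparing bands from a detergent extract goes wrong if one form is preferentially left behind, since a poorly recovered product makes cutting look rare. Labs have mixed results with this fragment, which sometimes barely shows until collagenase reveals it near 40 kDa. Recovery thus needs checking for an uncharacterized protocol, where a missing band can't measure cleavage.

Your assay, though, responds equally to both forms all the way from embryo to signal. That covers extraction as well as detection, and is just the condition under which the standard ratio works.

Divide fragment by fragment plus full-length signal in each lane, and average the duplicates. Compare the temperatures with five values each, and report the difference in steady-state cleaved fraction with a confidence interval.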